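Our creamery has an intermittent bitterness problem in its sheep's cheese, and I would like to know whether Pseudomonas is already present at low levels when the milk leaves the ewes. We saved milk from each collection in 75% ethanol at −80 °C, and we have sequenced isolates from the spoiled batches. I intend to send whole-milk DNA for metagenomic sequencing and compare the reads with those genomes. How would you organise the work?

Freshly drawn milk carries the ewe's own cells, each with about a thousand times the DNA of a bacterium. A whole-milk extract will thus be mostly sheep, and sparse Pseudomonas could go unseen. I would open the sheep cells and digest their DNA first. Alcohol storage does not automatically defeat that approach, although its success with another Gram-negative organism does not guarantee success with yours.

Controls matter especially here, because Pseudomonadaceae DNA occurs in extraction reagents. Once the sheep DNA is gone, that contamination can look exactly like the enrichment you hoped for.

1. Set up a small pilot in which each sample is extracted with and without depletion. Add a known isolate to some fresh milk before preserving it, and leave matching milk unspiked. Take blanks from both kits all the way through sequencing.
2. Mix each thawed sample and withdraw 4 mL to obtain 1 mL's worth of milk. Sediment it at 16,000 × g, discard the liquid carefully and completely, and disperse the pellet in 200 µL of PBS.
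3. Complete the host removal stage of HostZERO. Afterwards, mill with beads for 3 minutes at 50 Hz, with the mill cooled beforehand, and recover the DNA.
4. Do not reject dilute extracts. Below 2 ng/µL, use a set volume of 50 µL for TruSeq Nano.
5. Screen with Kraken2 and recheck Pseudomonas assignments by BLAST. Deplete the remaining collections only if the target's reads per million climb and the spiked milk clearly surpasses both unspiked milk and blanks.
6. Subsample reads from a cheese isolate to see how many give a reliable identification. Divide that number by the pilot's reads per million to get the required depth in millions.
7. Align the milk's target reads to your isolates and other candidate genomes. The best match has the fewest SNPs per base covered.

Hold back some untreated milk. Depletion can underrepresent Moraxellaceae, Staphylococcaceae and rare families, and it cannot serve a search for DNA already released from cells.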